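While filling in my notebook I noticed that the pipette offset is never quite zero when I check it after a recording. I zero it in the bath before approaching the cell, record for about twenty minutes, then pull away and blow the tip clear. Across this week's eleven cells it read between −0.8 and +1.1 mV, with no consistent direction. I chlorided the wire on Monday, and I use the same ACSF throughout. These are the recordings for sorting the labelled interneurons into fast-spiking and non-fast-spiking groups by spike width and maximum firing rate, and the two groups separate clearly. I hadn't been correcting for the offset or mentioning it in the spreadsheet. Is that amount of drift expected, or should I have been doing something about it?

That much drift is entirely normal, and you don't need to correct for it. About a millivolt either way over twenty minutes is what healthy silver/silver chloride electrodes give, and the lack of a consistent direction suggests nothing is steadily deteriorating.

It won't affect your classification either. An offset shifts the whole voltage trace without changing its shape, so spike width measured at half amplitude and maximum firing rate stay the same. All eleven cells are fine on this count.

Since you already check the offset, add a column for it in the spreadsheet. You can then state in your methods that drift was at most 1.1 mV and was not corrected. The liquid junction potential is a separate matter that this check doesn't reveal. It is typically around 10 to 15 mV with a potassium gluconate internal, so if you report resting potentials or thresholds, say whether you corrected for it.

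If you start seeing more than about 3 to 5 mV, or steady movement in one direction, rechloride the wire and check the bath reference. The usual cause is the coating getting scraped as you load pipettes, which lightly fire-polishing the back ends of the glass helps prevent. Otherwise, carry on as you are.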